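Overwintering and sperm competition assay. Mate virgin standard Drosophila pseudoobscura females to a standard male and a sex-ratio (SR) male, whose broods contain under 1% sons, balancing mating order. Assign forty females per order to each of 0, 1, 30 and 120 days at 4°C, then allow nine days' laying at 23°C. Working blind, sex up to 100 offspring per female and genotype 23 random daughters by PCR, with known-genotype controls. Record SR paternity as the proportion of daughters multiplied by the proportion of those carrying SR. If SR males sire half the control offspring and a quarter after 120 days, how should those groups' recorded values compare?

The product estimates the fraction of all offspring that are SR-carrying daughters. This nearly equals SR paternity, because every daughter of an SR male inherits his X, and his uncounted sons reduce the score by less than 1% of its value.

Chilling does more than age the stored sperm, since it can also reduce fertility and might shift the sex ratio among the standard male's offspring. However, such a shift cancels in the product, because extra standard daughters raise the first term and lower the second correspondingly. The offspring themselves develop at 23°C, so the cold does not act on their sexing or genotyping.

Holding emerged flies together could let daughters mate and carry male DNA into the PCR. Their brothers carry the mother's standard X, however, so this cannot create SR positives in a test for the presence of SR.

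The recorded values should therefore track true paternity. Controls should have 75% daughters, two thirds of them carrying SR, giving about 0.50. After 120 days, there should be 62.5% daughters, 40% of them carrying SR, giving about 0.25, or half the control value.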